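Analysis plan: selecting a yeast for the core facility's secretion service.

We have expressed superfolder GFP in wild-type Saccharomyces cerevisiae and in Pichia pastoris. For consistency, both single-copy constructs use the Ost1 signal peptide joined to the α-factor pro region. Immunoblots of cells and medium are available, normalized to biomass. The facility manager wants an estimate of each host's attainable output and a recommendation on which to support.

We will defer ranking until each host has a suitable leader, because the shared hybrid handicaps S. cerevisiae. The pro region benefits this reporter largely by rescuing posttranslational translocation, which is redundant with cotranslational Ost1. Despite faster export from the endoplasmic reticulum, the hybrid incurs heavier Vps10-dependent vacuolar loss in S. cerevisiae, whereas it secretes well in Pichia.

Our primary analysis will therefore add direct Ost1 fusions, cleavable by signal peptidase and lacking the pro region, Kex2 site and spacer. We will blot cells and medium at service expression levels, verify product size, and compare the hosts using each one's best yield of correctly processed protein.

Secondarily, if FM 4-64 imaging confirms vacuolar GFP, we will remove Vps10 domain 1, check carboxypeptidase Y retention, and estimate the lost fraction as 1 − 1/F, where F is the fold gain at unchanged synthesis.

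Because outside reports disagree, these measurements must confirm the expected order. Our recommendation will cover this reporter only. Every client protein, fluorescent ones included, will need yield and processing tests with Ost1 alone, the hybrid and the complete α-factor leader.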